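How early can a process be declared successful? In Arabidopsis repair mutants, chromosomes may appear mended at the first meiotic division and then fragment at the second, probably because joined sister chromatids had splinted the breaks. Any inspection made before the hardest step risks counting failures as successes.

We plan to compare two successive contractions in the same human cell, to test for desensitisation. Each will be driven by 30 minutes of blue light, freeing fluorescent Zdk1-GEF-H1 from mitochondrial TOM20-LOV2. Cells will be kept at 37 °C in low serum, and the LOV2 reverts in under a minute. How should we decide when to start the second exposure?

Timing it from reversion would mean inspecting too early. Reverted LOV2 matches the apparently mended chromosome, and reloading the anchor is the test still to come. If cargo stays cytosolic, the second exposure has less to release, and a weaker contraction will mimic desensitisation.

The plain anchor does reload poorly with this cargo despite normal release, probably through aggregation, so waiting may not suffice. Add moxBFP between coiled-coil linkers at the junction of TOM20 and LOV2. Allow about half an hour of darkness, and verify before relighting that cytosolic signal is back near baseline and cargo is on mitochondria. Expect recovery in only about half of cells, start with at least twice the number needed, and report those left out.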